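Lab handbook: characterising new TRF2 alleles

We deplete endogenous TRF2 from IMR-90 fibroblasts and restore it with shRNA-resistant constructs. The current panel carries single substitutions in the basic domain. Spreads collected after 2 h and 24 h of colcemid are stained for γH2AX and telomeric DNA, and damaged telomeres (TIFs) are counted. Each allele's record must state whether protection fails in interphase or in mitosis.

1. Score untreated interphase nuclei for every allele, alongside both arrests. The 2 h spreads represent inherited damage only while mitotic deprotection takes its usual four hours or so. One TRF2 substitution can apparently shorten that delay.
2. Include control, knockdown plus vector and wild-type rescue lines in three biological replicates. Knockdown must raise interphase TIFs and rescue must suppress them, or a negative result means little.
3. Calculate mean mutant TIFs minus mean wild-type rescue TIFs within each assay and replicate. Never subtract nuclei from spreads, because they resolve foci differently.
4. Record a 2 h excess with normal interphase counts as accelerated mitotic deprotection. Taking 24 h minus 2 h would misfile that entire excess as interphase damage.
5. If interphase is also raised, record the early foci as possibly inherited, at least in part. If only 24 h is raised, the allele still needs prolonged arrest, so subtraction remains reasonable.
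6. When exact onset matters, score G2 cells and add shorter arrests. The timing is inferred from fixed cells, and unstaged nuclei could hide a brief late-G2 defect.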